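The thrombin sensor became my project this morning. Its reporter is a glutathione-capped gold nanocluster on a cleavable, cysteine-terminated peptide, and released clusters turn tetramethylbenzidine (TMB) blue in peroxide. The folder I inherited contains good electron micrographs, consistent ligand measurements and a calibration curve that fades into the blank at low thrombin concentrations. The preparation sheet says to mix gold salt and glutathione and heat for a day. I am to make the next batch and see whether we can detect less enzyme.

My signal depends on how many clusters are released and how fast each one works. I could spend weeks on peptide cleavage, but the sheet points to an easier gain. Nothing in it neutralizes the gold acid, so these clusters formed near pH 2. Forming them near pH 10 should make them about 30 times faster, with much the same size and ligand content. The reassuring measurements in the folder cannot tell me anything about that.

I will start with 14.72 mL water and 2.00 mL freshly made 20 mM HAuCl₄, then rapidly add 3.00 mL of 20 mM reduced glutathione. Before the flask sees heat, it gets 280 µL of 1 M NaOH and any correction needed to reach pH 10. A small control will follow the old sheet. Both get 24 hours at 70 °C and 500 rpm, without borohydride or ethanol, which would cost activity.

After saving some of each as free clusters, I will add peptide to the crude mixtures at about 0.5 mM and heat for 12 more hours at 70 °C. Everything then goes through three exchanges into phosphate-buffered saline (10 kDa filters, 5,000 × g, 15 minutes) and a 0.22 µm filter. I expect cores around 1.7 nm.

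I must remember that the base belongs only to the synthesis. My comparison will use equal gold concentrations in TMB and 1 M peroxide at about pH 3. Activity is the early linear slope at 652 nm minus the slope without clusters, and early curvature means I should dilute.

I should promise only a severalfold improvement in the assembled sensor and check it with a thrombin dilution series. Support for this recipe is still thin, and pH 10 is not a proven optimum. If the free clusters barely improve, I will check the growth pH again and vary the NaOH dose.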